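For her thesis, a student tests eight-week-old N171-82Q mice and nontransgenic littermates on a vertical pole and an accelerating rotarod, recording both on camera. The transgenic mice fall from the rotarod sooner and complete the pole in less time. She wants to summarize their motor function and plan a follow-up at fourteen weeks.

**1. Do the pole times show better coordination?**

No. Young N171-82Q mice, like BACHD mice between 2 and 12 months, can finish early while impaired on the rotarod. Poor braking is one untested explanation.

**2. What should she score before writing her summary?**

She should count slides and falls, then reanalyze using only controlled descents, because losing grip can shorten a trial.

**3. What should she predict at fourteen weeks?**

Males may be slower by then, since direction depends on model, age and task. Evidence across laboratories is mixed, so she should pilot that age and test both directions.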